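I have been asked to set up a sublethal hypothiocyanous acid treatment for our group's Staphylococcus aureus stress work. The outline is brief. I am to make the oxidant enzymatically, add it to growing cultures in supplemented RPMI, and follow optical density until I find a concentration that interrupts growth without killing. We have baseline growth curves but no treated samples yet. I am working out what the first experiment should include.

What stands out is the pairing of RPMI with a dilute, enzyme-made stock. I may run out of dosing range before growth responds. With so little reduced thiol, RPMI ought to favor the oxidant, yet even 250 µM can leave growth essentially unchanged. LB, which I might have dismissed as a quencher, allows a reversible arrest of an hour or two at around 135–250 µM.

That guidance comes from strain COL alone, and the reason is unsettled, so I will let our own curves choose the medium. My first experiment will put the highest reachable dose into LB and RPMI cultures, both at an OD540 of 0.5, using one freshly filtered and quantified batch. Each gets a volume-matched buffer control and four hours of monitoring.

Should only LB respond, I will propose moving the work there and titrate 0, 95, 135, 175, and 250 µM in triplicate. Should neither respond, I will investigate the stock. The final dose must hold growth past our sampling time without lowering viable counts below their starting value.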